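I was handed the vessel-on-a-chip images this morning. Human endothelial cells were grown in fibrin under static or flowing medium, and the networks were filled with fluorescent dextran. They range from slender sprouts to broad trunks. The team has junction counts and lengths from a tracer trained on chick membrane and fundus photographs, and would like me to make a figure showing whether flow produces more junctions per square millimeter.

The trunks are my first concern. A tracer like this can mistake one wide lumen for a whole network, piling up junctions with hardly any extra length. In skinfold chambers that can mean about a tenfold excess beneath a respectable overlay. Support for that is slim, and chips may differ, so I need my own check. If flow broadens the tubes, my figure could show widening as branching.

I will fix a rule for which sprouts count, then choose the broadest trunks and some slender regions from both conditions. I alone will trace them, with overlays off. Afterward I will magnify each trunk's overlay, looking for a single centerline and one dot per fork. I will log internal false junctions, repeated dots, artifacts and missed branches separately.

For junctions and length, I will compute automated/manual by condition and graph manual minus automated against their mean. A downward drift rules out a constant correction. If false junctions are widespread or favor one condition, the figure will use hand counts.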